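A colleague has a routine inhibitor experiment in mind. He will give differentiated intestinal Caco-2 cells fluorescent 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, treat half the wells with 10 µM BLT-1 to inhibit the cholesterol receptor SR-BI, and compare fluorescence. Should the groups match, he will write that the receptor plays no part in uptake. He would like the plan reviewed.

Matching groups would not justify that conclusion. In Caco-2 cells fed this way, BLT-1 leaves NBD uptake unchanged while cutting uptake of another probe, 21-methylpyrenyl-cholesterol, by over half. His assay would miss a large effect however often he repeated it.

Nor should he assume NBD enters passively. Findings vary between labs, and its uptake can drop with high doses of the absorption inhibitor ezetimibe in Caco-2 cells, or SR-BI deletion in mouse macrophages. Using it as a passive control requires his own ezetimibe and transporter knockdown tests. I recommend running the experiment with the pyrene probe.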